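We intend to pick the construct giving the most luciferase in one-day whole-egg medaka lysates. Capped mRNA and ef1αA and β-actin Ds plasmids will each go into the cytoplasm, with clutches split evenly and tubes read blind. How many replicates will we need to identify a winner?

Best answer. Before counting replicates, notice that every candidate gets the same treatment, which may suit them unequally. Repetition cannot remove that bias. Stem-cell-derived lung cells, similarly, look misleadingly poor when grown with the helper cells that donor lung cells require.

Your shared treatment is cytoplasmic injection, where these constructs nearly tie. You could spend weeks resolving a trivial difference and miss a large one.

In yolk, ef1αA gives about 3.5 times its cytoplasmic activity, while the others gain little or nothing. Start with three independent clutches, each covering all constructs at both sites. Inject 2–4 nL, with plasmids at 10 ng/µL plus 100 ng/µL Ac mRNA. Analyse each pairing separately, as activity per injected egg. Despite lower survival, expect ef1αA in yolk to win about threefold.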